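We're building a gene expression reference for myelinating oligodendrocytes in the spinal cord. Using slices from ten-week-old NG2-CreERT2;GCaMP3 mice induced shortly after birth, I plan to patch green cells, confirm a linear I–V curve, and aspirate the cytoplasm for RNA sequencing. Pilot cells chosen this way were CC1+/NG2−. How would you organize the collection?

Check your targets before sequencing, because you risk building a premyelinating reference. Differentiating oligodendrocytes already meet your criteria, and GCaMP3 becomes hard to see as they mature, so waiting ten weeks does not ensure myelinating targets. The evidence is qualitative and comes from cortex, so test it in cord. Fill some green cells with biocytin and look for continuity with sheaths positive for myelin basic protein in thin confocal sections. Until then, label them putatively premyelinating. If sheaths are rare, collect with a reporter you have confirmed is bright in myelinating cells.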